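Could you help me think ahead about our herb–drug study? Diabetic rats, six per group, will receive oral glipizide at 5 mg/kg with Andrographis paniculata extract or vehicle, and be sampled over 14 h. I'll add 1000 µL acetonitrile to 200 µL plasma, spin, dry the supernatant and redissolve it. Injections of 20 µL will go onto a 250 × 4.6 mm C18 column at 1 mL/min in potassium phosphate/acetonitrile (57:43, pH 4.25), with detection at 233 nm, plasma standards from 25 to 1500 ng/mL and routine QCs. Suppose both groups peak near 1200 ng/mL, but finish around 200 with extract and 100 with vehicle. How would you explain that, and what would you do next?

I picture a glipizide molecule dissolving in the gut, circulating mostly on albumin and waiting to be oxidised in the liver. If the peak comes at about two hours, falling from 1200 to 100 implies a half-life of roughly 3.3 hours, while falling to 200 implies 4.6. That is only about a 30% reduction in elimination rate, which modest enzyme inhibition could supply.

Could the molecule instead be waiting in the gut? Glipizide is poorly soluble, and an extract could prolong its absorption. That would usually lower or delay the peak, so matching peak heights count somewhat against it, and I would check whether the peak times match too.

Once drawn, glipizide should survive precipitation and drying equally well in both groups, but it has company on the column. Andrographis diterpenes absorb at 233 nm, and QCs made in ordinary plasma would miss an overlap. An extra 100 ng/mL equivalent would barely show at the peak yet explain the final gap. However, the compound would have to coelute closely and remain at that level at 14 hours. Andrographolide itself should elute earlier and be largely cleared by then, while its conjugates should run earlier still. A less polar constituent is possible, but I consider it less likely than a real difference in glipizide.

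My working explanation is therefore that the extract modestly slows glipizide elimination, plausibly by inhibiting CYP2C metabolism, although these curves cannot establish the enzyme. I would first compare terminal slopes and AUCs, expecting progressive divergence on a log plot, and run plasma from a few extract-only rats to check the retention window. If that is clean, I would give glipizide intravenously with and without oral extract, sampling to 24 hours and measuring glucose. A persisting difference would support reduced clearance and justify microsomal assays, whereas its disappearance would point to absorption.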